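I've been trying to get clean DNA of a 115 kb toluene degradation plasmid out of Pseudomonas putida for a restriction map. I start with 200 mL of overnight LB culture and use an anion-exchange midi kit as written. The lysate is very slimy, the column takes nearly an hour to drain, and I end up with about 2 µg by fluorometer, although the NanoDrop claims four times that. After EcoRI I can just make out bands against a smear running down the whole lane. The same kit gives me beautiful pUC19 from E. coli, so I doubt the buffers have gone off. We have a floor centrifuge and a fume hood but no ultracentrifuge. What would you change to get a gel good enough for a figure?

You're most likely overloading the prep, so that poor lysis and polysaccharide clog the column and carry over sheared chromosome. Harvest 100 mL at an OD600 of about 1 to 1.5, wash the pellet in 1 M NaCl and then TE, and double all three lysis buffer volumes. Mix by gentle inversion, lyse for no more than five minutes, chill after neutralising, and spin twice at about 20,000 g. Elute with buffer at 65°C in several portions, precipitate, and dissolve overnight without vortexing.

Nuclease carryover is the other candidate. Run untreated DNA beside DNA incubated in restriction buffer without enzyme. If incubation worsens the smear, extract with phenol-chloroform and reprecipitate. If it doesn't, suspect chromosomal fragments, which an ATP-dependent DNase such as Plasmid-Safe removes, along with any broken plasmid.

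Trust the fluorometer, as the NanoDrop also counts RNA. Even 2 µg is enough if it's clean. Digest 0.5 to 1 µg per lane, run a long 0.7% gel overnight at 1 to 1.5 V/cm, and stain afterwards.

If the column still crawls, switch to a Kado and Liu hot alkaline lysis, with phenol-chloroform extraction in the hood and ethanol precipitation before digesting. Nanopore sequencing of total DNA, for around $100, would also give you a predicted map to order your fragments against.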